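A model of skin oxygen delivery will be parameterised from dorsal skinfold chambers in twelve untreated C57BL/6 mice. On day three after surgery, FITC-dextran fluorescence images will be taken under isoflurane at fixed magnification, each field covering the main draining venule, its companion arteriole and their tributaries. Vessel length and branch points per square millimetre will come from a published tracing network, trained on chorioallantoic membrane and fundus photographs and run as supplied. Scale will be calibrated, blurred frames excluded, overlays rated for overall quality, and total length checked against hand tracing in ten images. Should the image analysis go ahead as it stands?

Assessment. Oxygen delivery estimates depend on where vessels lie and how they connect, so the tracing must recover their arrangement as well as their amount. Scale calibration and exclusion of blurred frames address the basic optical errors. Isoflurane dilates vessels, but this affects diameter much more than the length and branching of those already filled with plasma. Dextran leakage after surgery can raise the background, although prompt imaging with a large tracer should keep this modest.

The label has a more fundamental consequence. It makes vessels bright against dark tissue, whereas membrane and fundus photographs show them darker than their surroundings. A network trained on those photographs and run as supplied may look for dark ribbons. Every field here offers one, in the strip of tissue between the venule and its companion arteriole. The network could trace that gap, or follow the dark margins on either side of a wide vessel. Its training might have included reversed contrast, but nothing stated establishes this.

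The proposed checks could miss such behaviour. A line running alongside a vessel has almost the right length and looks plausible in an overlay judged as a whole. Doubled edges can also offset missed tributaries or a merged pair, leaving total length close to the hand-traced value. Branch points receive no direct validation, although false edges and arteriovenous crossings can readily inflate them. Because all twelve mice share this anatomy and staining, the error would be systematic, and with no treatment comparison in which it might partly cancel, it would pass directly into the model.

The analysis should therefore wait for one small validation using the ten images already due for hand tracing. The network will be run on original and intensity-inverted copies, and its centrelines and junctions matched by position to the manual ones, particularly along the main vessel pair. The full set will proceed only with a version that agrees. Failure as supplied is a substantial risk, though unproven, and inversion seems likely to remove much of it.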